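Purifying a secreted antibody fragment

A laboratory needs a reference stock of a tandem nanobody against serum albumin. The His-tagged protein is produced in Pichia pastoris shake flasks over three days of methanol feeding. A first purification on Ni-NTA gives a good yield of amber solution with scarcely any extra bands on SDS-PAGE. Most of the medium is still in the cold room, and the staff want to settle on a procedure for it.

The amber color points to a contaminant that electrophoresis misses. Pichia pigment adheres to the protein itself, probably through several kinds of interaction, and persists through high salt, ammonium sulfate precipitation and anion exchange. Activated carbon can remove most of the product and still leave color.

The decisive measure is to wash the immobilized protein with lauryldimethylamine N-oxide (LDAO). Detergents are not interchangeable here, as Triton X-100 is ineffective and Empigen only partly effective. Prepare a base buffer of 20 mM Tris and 150 mM NaCl at pH 8.0.

1. Dialyze the medium into PBS so that the protein binds efficiently, and apply it to a Ni-NTA gravity column.
2. Remove loosely held proteins with 20 column volumes of base buffer plus 20 mM imidazole.
3. Strip the pigment with 20 column volumes of base buffer plus 1% LDAO.
4. Wash out the detergent with 30 column volumes of base buffer.
5. Recover the nanobody in base buffer plus 300 mM imidazole.

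Little protein should be lost, but support for the procedure is confined to a few related nanobody fusions on Ni-NTA. Begin with two small portions, omitting LDAO from one. Adjust the eluates to the same protein concentration and record full spectra with elution buffer as the blank. Pigment produces a broad band near 400 nm, whereas a successful preparation is colorless and has no detectable absorbance across 350–500 nm. A protein's own chromophore would confound this test.

Examine the LDAO wash by SDS-PAGE for escaped product, and compare albumin binding between the eluates. Should activity drop, try 0.1–0.5% LDAO and repeat the spectra, because these concentrations are unproven. For proteins damaged by detergent, try hydrophobic interaction chromatography, or cation exchange if they tolerate a pH below their isoelectric point.

Measure residual LDAO before any detergent-sensitive application. Whether the pigment itself disturbs assays is unknown, and material with no pigment absorbance needs no treatment.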